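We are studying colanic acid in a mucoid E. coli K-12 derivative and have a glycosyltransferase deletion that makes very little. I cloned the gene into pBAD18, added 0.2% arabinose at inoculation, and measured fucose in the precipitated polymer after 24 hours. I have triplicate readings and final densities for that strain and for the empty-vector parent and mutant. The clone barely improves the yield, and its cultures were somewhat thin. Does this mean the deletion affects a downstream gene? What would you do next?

Every culture carrying your clone received 0.2% arabinose, a strong dose for a multicopy glycosyltransferase gene. Excess enzyme can depress polysaccharide as much as its absence does, and thin cultures would fit that explanation. Leakage from pBAD18 may be all you need.

Add a fourth strain, the parent carrying the clone. Grow starters without arabinose, then split all four into 0, 0.002% and 0.2% arabinose. Leave out glucose, which represses the leak. Follow growth, harvest at a comparable phase instead of at 24 hours, and divide fucose by cell density.

At each dose, calculate percent rescue as 100 × (C − M)/(W − M), where C is the mutant with the clone, and M and W are the empty-vector mutant and parent.

Look at zero arabinose first. Repeatable rescue there is complementation, even if induction abolishes it. If the induced clone reduces the parent's yield or growth against empty vector, failure at that dose is uninformative. If the parent is unharmed and rescue is partial, induce more. Should nothing work, try one copy under the native promoter before blaming a downstream gene.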